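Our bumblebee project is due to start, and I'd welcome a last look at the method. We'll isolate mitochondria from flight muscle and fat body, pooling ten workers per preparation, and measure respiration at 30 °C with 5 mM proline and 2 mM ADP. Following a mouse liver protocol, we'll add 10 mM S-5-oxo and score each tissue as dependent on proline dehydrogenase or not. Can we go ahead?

Your scoring assumes that one dose of one compound disables the enzyme everywhere you try it. When an inhibitor is taken beyond the material it was validated in, a "no" may record only the limits of the inhibitor. Either bee tissue could thus be scored as independent while relying on the enzyme, and a split result would look like an appealing case of metabolic specialization.

S-5-oxo doesn't even transfer reliably within the mouse. At 10 mM it inhibits proline-driven respiration in liver mitochondria and leaves kidney practically untouched, though tetrahydro-2-furoic acid (THFA) inhibits both. With the cause unknown, I can't predict which bee tissue, if either, will resist, and THFA needs validating in insects too.

Run a pilot first. Give each tissue THFA at 2, 5 and 10 mM at a constant 5 mM proline, and include mouse liver mitochondria as the positive control for S-5-oxo. Then permeabilize the bee mitochondria with alamethicin and measure enzyme activity by the 2-aminobenzaldehyde reaction at 440 nm, with both inhibitors at equal doses. A usable inhibitor should remove most of that activity. Score each tissue only with a compound that passes in that tissue, and never enter a "no" on S-5-oxo resistance alone.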